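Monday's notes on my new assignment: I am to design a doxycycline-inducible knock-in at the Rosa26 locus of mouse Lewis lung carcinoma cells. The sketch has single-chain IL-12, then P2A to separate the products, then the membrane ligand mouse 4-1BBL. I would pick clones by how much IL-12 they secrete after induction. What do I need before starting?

Secretion alone could pick useless clones. In cultured B16-F10 melanoma cells, 4-1BBL placed behind IL-12 and T2A scarcely stains at the surface, yet IL-12 flows normally. Whether my cells and P2A share that problem is an open question.

I'll first transfect the cassette beside separate plasmids and empty vector, matching total DNA, and induce. At 48 hours I'll measure surface ligand by flow cytometry and IL-12 by ELISA. If both are low, I'll check transfection. If only ligand disappears, I'll move it first and retest. If both come within about twofold of separate plasmids and co-culture confirms function, I'll start targeting.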